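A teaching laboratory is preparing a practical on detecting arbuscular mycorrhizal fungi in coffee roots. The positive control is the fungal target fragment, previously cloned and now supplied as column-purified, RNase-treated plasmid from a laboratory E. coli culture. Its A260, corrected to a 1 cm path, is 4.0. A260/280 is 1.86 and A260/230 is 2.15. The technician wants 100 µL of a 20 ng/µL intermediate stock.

Absorbances add, so A260 equals the DNA contribution plus that of anything else present. In coffee-root extracts, phenolics can make the second term large, so readings overstate DNA and poor ratios can condemn preparations that would amplify.

This purified plasmid came from bacteria and contains no root material. Its ratios also fit clean DNA, so the second term can be neglected. The standard conversion gives 4.0 × 50 = 200 ng/µL. The dilution factor is 200/20 = 10, so combine 10 µL of plasmid with 90 µL of buffer.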